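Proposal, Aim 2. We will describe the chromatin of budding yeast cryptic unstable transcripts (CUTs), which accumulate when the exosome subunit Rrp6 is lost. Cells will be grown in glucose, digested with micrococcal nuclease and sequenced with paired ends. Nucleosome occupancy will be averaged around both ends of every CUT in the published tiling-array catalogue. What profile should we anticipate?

Reviewer's comment. This aim reduces hundreds of loci to one curve, on the strength of a label assigned elsewhere. When unlike contributors are merged, their differences vanish, and something pronounced in a few can pass for something slight in all. Models of visual neurons show a related loss: a flickering bar excites many inputs together, and the summed response conceals their individual shapes.

The contributors here are catalogue entries, and not all behave as CUTs. Expect about a fifth to go unconfirmed by RNA-seq. Your curve should show clear 5′ depletion and a mild 3′ dip, but that dip comes mainly from the unconfirmed entries, probably because they include stable transcripts. You would be crediting it to the wrong class.

Please retest membership before averaging. Obtain replicated, strand-specific RNA-seq from wild-type and rrp6Δ cells in your strain and medium, and confirm entries with a sustained rise of roughly twofold or more. Leave poorly covered entries undecided. Plot the full, confirmed and unconfirmed sets separately in 500 bp windows around each end, and base your description of CUTs on the confirmed set.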